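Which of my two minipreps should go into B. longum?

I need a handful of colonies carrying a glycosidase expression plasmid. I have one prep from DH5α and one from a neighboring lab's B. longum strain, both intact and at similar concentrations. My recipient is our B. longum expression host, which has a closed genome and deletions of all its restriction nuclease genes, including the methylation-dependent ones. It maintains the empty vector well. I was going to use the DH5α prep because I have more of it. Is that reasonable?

Transformant counts depend on a plasmid's production host largely because the recipient's restriction enzymes respond to the methylation that host leaves behind. In a recipient with active restriction, marks from a different strain may fail to cover the sites that matter, and may also provide targets for enzymes that cut methylated DNA. Even a donor of the same species can then do worse than no methylation at all. For such a recipient, with no matched donor available, you would make the plasmid in dam⁻ dcm⁻ E. coli.

Your expression host has lost its restriction nucleases, including those that attack methylated DNA, so neither prep faces that barrier. You also know the replicon works in it.

Go ahead with the DH5α prep. Electroporate by your normal protocol, include a cuvette without DNA, let the cells recover anaerobically, and plate on your selective medium. Then confirm the insert in a few colonies. There is no reason to spend days moving the construct through another host for this job.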